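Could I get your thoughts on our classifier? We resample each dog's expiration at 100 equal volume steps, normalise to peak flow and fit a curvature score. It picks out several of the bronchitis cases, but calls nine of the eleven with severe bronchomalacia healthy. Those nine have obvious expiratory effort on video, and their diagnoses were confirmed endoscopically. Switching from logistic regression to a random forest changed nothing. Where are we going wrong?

My best bet is that your preprocessing removes the abnormality. With severe bronchial collapse, a dog can expel most of its breath quickly, then exhale for a long time while moving very little air, with no scooping of the loop. If that tail takes most of the expiratory time but holds, say, 10% of the volume, it gets only ten of your 100 points. A random forest can't recover what the score has discarded.

I'd check these in order:

1. The tail is being compressed. Return to flow against time and measure the fraction of expiration left once flow falls below 25% of its peak. Then plot the volume still to be exhaled against time, and express the area under it as a percentage of tidal volume × expiratory time. Constant flow gives 50%, and early emptying gives less. Provisionally flag a fraction above 0.14 or an area of 31% or less. Expiratory to inspiratory time ratio discriminates poorly.

2. The tail is being cut off. Your breath detector may treat very low flow as a pause. End expiration at the next sustained inspiration, and correct the zero offset first.

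3. Curvature misses the shape. A low plateau can look healthy once normalised, and a late abdominal push can fill in a concavity. Add peak flow and tidal volume per kilogram, peak expiratory to inspiratory flow ratio (expect it to rise), and the size of any second peak.

4. The mask leaks during straining. Suspect this if expired volume is consistently well below inspired, and record those dogs again with a better seal.

The quickest test is to plot raw flow against time for the nine misses, the two hits and some size-matched controls, marking the breath boundaries and your 100 sample points. Line these up with the video, since a resting pause can imitate a tail. Straining during a sparsely sampled tail points to the first cause, straining after the end marker to the second, and a plateau or hump to the third.

Then refit a penalised logistic regression with two or three features, validating by dog rather than by breath. Keep curvature for the bronchitis cases. Having inspected these eleven, you'll need fresh cases with blinded bronchoscopy to confirm any improvement, especially as the cutoffs are unproven for milder disease, large breeds and separating collapse from bronchitis. If the raw traces really look normal, add an abdominal inductance band, since extra effort can maintain ordinary tidal flow.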